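Cholesterol efflux assays are meant to measure how well serum draws cholesterol out of cells. With human serum, one transporter, ABCA1, carries a substantial part. Anyone assuming the same for mouse serum will exaggerate its contribution severalfold, possibly because mice have less of the particle it loads.

Image analysis has a similar weakness. A program taught to trace vessels in eyes and chick membranes can report imaginary junctions inside broad vessels in fluorescent skin images, perhaps misled by their width and texture. In both fields, an expectation formed on one kind of sample is imposed on another.

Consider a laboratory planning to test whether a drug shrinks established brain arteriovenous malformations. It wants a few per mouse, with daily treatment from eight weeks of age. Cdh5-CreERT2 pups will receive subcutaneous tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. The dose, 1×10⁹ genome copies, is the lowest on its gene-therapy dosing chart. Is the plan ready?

A value can be low on one scale and high for the job at hand, because every scale reflects the cases that built it. The chart is this laboratory's human serum, or its set of training photographs. Gene therapy generally tries to reach many cells. Seeding a few lesions requires very few, and newborn vessel linings may be especially easy to affect. The dose will be excessive, leaving the drug to be tested in heavily diseased survivors.

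The bottom of that chart produces nearly sixty lesions per brain. Roughly two, in mice that reach adulthood, requires only about 3×10⁷ copies. The supporting evidence is modest and titres vary between facilities, so the laboratory should first try 1×10⁷, 3×10⁷ and 1×10⁸ from its own lot. It should count lesions throughout each brain, track survival through the treatment period, and adopt the dose that delivers its intended count.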